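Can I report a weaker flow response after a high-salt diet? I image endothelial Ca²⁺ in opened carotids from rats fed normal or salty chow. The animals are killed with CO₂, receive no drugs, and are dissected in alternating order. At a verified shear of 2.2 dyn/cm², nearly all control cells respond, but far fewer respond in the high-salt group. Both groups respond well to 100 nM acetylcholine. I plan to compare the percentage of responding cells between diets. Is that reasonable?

Best answer: Yes. Weak flow responses alongside healthy acetylcholine responses can be an artefact when rats are killed with certain pentobarbital formulations, whose suppression of flow signalling survives washing. Your rats were killed with CO₂ and had no drugs, so that cause is absent. You have also verified the shear, and your controls behave as expected. Go ahead with your comparison. Calculate one percentage per rat for each stimulus, compare diets with the rat as the experimental unit, and report the difference with its confidence interval.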